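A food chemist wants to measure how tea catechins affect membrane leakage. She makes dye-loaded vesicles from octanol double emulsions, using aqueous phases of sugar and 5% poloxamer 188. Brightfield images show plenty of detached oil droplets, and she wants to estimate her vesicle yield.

**Why not count detached oil as usual?** Burst vesicles leave oil too, and without glycerol, 5% poloxamer can burst them as octanol separates.

**How can she tell?** Survival varies widely between labs for unknown reasons, so she should count dye-filled, membrane-labelled vesicles in a small batch. If they have burst, she should try 0.1% w/v outside.

**What if oil then stays attached?** In salt-free solutions, she can try confined flow near 1 mm/s, more lipid or negative charge, or one minute at 2,000 × g. These remedies rest on one setup.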